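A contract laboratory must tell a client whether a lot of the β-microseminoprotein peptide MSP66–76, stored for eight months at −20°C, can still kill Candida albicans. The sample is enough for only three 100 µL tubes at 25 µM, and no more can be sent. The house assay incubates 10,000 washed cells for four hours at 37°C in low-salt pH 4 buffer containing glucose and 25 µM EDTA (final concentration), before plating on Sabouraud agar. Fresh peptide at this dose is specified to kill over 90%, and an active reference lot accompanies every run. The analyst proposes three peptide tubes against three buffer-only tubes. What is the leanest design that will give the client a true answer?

With no second sample, we should ask what could empty the plates if the stored peptide were dead. Acid is one candidate, but Candida albicans tolerates pH 4 well, particularly for four hours with glucose available. EDTA is another, since it can inhibit fungi by withholding metals. At 25 µM and this pH, though, it is unlikely to kill, and plating onto rich agar relieves the deprivation. Both are also present in the buffer-only tubes, so any loss they cause alone will not be credited to the peptide.

Could EDTA instead hide real activity? That would matter for a peptide needing a metal cofactor, but killing by β-microseminoprotein is inhibited by calcium and favoured by acid and low salt, so we have no reason to expect this buffer to work against it. More directly, the active reference goes through the same run. If the buffer or that day's cells prevented killing, the reference would fail too, and we would not blame the client's lot.

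Clumping or continued action on the agar could lower colony counts, but dilution into the medium works against carryover, and we have little reason to think frozen storage would turn a fungicidal peptide into one that merely clumps cells tenfold. Losses to tube walls should affect stored and reference material similarly.

As for numbers, 10,000 cells give ample room to see a fall of over 90%, which is far beyond ordinary plating scatter. Three tubes let us recognise one pipetting mishap. Cutting to two saves almost nothing, while a dilution series would spend replication on a potency question the client has not asked.

We should run the analyst's design as proposed: three stored-peptide tubes at 25 µM against three buffer-only tubes, in the unchanged house buffer, alongside the usual reference lot. We then report percentage killing relative to buffer against the 90% specification. We can be confident this will answer the client's question with nothing added.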